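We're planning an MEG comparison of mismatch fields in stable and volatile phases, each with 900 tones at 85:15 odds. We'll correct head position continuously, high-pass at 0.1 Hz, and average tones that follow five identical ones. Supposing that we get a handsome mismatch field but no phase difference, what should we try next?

Most people would blame head movement, but your continuous correction covers that. I'd look at how little of the recording reaches your finest comparison. A change in an effect is usually smaller than the effect itself, and collects noise from four averages, so selective sampling can hide it while sparing the main result.

Your five-tone requirement leaves about 60 deviants per phase, with slow noise still in them. In lightly filtered EEG, that can conceal a real phase difference. MEG has different noise, so here it's a suspicion to check before concluding that volatility does nothing.

Require only two identical preceding tones, and prespecify that now as your primary rule. Use it in both phases, taking the third tone of each run as the standard. You should have about 115 deviants per phase and almost 30% less measurement error. Keep five as a sensitivity analysis, and match preceding run lengths across phases to check for a local repetition effect. Then compare the rules: if trials were the limitation, five should give a similar estimate with a wider confidence interval.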